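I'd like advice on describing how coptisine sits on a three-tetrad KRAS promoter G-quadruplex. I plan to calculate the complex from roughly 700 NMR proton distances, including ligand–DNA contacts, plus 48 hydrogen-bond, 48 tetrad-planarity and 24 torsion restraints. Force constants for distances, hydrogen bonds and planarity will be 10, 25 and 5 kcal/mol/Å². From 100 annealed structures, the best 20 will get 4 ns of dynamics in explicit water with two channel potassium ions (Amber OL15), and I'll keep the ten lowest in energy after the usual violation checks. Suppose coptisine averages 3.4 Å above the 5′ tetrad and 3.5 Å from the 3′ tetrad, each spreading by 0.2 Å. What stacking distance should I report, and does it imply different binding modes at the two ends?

In an NMR structure calculation, the measured proton distances locate and orient the ligand, while the force field largely sets the close contact between aromatic surfaces, normally about 3.3 to 3.5 Å. The ensemble spread describes how consistently the models converge under those inputs.

The planarity restraints could matter if they flattened a tetrad that was really buckled. However, Hoogsteen bonding, stacking and potassium coordination already keep tetrads nearly flat. These restraints are your weakest of the three listed, they act on both ends alike, and a serious conflict with roughly 700 distances should appear in your violation checks. They do not change the interpretation.

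Report a stacking distance of about 3.4 to 3.5 Å, giving 3.4 ± 0.2 Å at the 5′ end and 3.5 ± 0.2 Å at the 3′ end as means and spreads over ten structures, and state how you defined the planes. The 0.1 Å difference is within that spread and does not imply different binding modes. Both values describe ordinary π stacking on an outer tetrad.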